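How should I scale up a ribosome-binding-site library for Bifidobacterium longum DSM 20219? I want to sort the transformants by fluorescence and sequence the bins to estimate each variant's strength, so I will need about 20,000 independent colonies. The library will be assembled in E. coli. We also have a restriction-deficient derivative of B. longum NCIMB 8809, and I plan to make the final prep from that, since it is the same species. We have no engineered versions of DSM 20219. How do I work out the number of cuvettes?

Change the DNA source before you count cuvettes. DSM 20219 is transformed less efficiently by plasmid from that NCIMB 8809 derivative than by unmethylated E. coli plasmid. The extra passage would cost you colonies, leaving rare variants missing or too poorly sampled to score. Mismatched methylation is the likely reason, though prep quality could also explain it.

The donor to prefer would be a restriction-deficient derivative of DSM 20219 itself. As you have none, assemble and check the library in ordinary E. coli, then start with a final prep from a dam⁻ dcm⁻ strain such as JM110. Keep colony numbers well above the library size at that transfer. JM110 has no established advantage over ordinary E. coli, so pilot both preps in triplicate on one batch of recipient cells. Use equal, gel-checked amounts, say 1 µg, and include a no-DNA control.

Take the clear winner, or the more convenient prep if they tie. Divide 20,000 by its mean total colonies per cuvette, round up, and run that many electroporations plus a few spares.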